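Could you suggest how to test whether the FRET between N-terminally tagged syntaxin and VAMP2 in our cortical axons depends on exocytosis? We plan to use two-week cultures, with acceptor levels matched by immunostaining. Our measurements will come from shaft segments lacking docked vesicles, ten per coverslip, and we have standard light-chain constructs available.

Unequal acceptor expression could mimic a change in binding, but your matching takes care of that. The job does resemble one in which a preliminary step is mistaken for the completed event. That misleads when the preliminary step survives and contributes to the measurement. After SNAP-25 cleavage, syntaxin and VAMP2 stay about 16% bound in silent boutons, probably as binary complexes promoted by active zones.

Your boutons will very likely do this too, but they fall outside your measured regions and cannot change the answer. The ordinary silencing comparison is right. Express BoNT/E light chain for two days, confirm SNAP-25 cleavage as usual, and compare shafts with those in untreated sister cultures. Expect binding to fall from about 22% to near background as post-fusion complexes clear.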